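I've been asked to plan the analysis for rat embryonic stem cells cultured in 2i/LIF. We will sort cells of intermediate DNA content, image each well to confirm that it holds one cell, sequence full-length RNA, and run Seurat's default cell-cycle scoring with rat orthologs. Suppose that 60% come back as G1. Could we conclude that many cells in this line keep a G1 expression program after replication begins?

Doublets are the obvious objection to a DNA-content sort, but the well images will deal with those.

The claim rests instead on a category awarded by elimination, using criteria from a different biological setting. Such a category holds both its true members and everything that the criteria fail to recognize. The worse the criteria travel, the fuller it can get.

Seurat never looks for a G1 program. It assigns G1 when its S and G2/M scores, based on human tumor markers, are both negative. We could thus announce unusual biology when the markers had simply missed our cells. Substituting orthologs fixes the gene names without showing that those genes behave alike.

In mouse embryonic stem cells, most verified S-phase cells can be labelled G1 when scored alone, well beyond the quarter expected from scores centered on zero. The few S and G2/M labels pick out early and late S. The cause is probably a species or cell-type mismatch, which gives me reason to suspect the same in rat, though I can't assume it.

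So 60% would not support the claim. To settle the staging, I'll ask for DNA and RNA from the same cells, with G1 controls and about four million DNA reads each. If the labels are wrong, the supposed G1 cells should have partly replicated genomes. Since progression markers transfer poorly, I won't import a mouse list either. I'll keep cells at 10–90% replication, fit expression against that fraction, and select rat markers at a false discovery rate of 0.05.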